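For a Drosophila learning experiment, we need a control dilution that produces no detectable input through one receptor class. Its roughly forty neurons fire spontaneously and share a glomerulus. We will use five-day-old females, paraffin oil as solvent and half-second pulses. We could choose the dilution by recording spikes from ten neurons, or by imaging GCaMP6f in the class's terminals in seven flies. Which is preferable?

The options differ in how much of a converging population they observe at once. When many cells each respond by less than their own variability, a small sample can look unresponsive while the combined output is reliable. Here the electrodes sample ten neurons and imaging samples about 280, giving up to a fivefold advantage in signal-to-noise ratio. Correlated firing and optical noise reduce that advantage, but need not erase it. A dilution chosen by electrode could therefore still reach the brain, and you might misread learning in your controls as a nonolfactory effect.

I recommend imaging, because undetectable spiking does not imply an undetectable terminal signal. Pooling is the probable reason, though the evidence covers only one odor-receptor pair, so bracket the threshold with the delivery system you will use for training.

Measure ΔF/F over all the labeled terminals as one region, and average repeats within each fly. Find where the signal exceeds solvent and rises with concentration, choose a control below that range, and check it in projection neurons if possible. Should you go on to ask whether training alters receptor sensitivity, collect spike dose-response curves as well, since terminal calcium does not always follow firing.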